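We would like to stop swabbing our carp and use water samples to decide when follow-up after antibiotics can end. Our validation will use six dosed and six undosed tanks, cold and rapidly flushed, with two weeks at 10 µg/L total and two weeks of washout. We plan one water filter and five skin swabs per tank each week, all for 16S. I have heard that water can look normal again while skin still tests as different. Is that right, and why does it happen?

Yes, it is right. After a week of washout the water effect is about a third of its former size and hard to distinguish from controls. Skin divergence also shrinks, but stays detectable for at least two weeks. Flushing may strip drugs and suspended bacteria from the water and erase its signal sooner, or both communities may recover partway, with the remainder visible only in the more heavily sampled one.

Your five swabs per filter would leave those explanations entangled. Compare one randomly chosen swab with one filter per tank, at equal read depth. On every date, set treated-to-control Bray–Curtis distances against control-to-control distances, separately for skin and water, and permute whole tanks when testing.

Label the water from its own result, since a significant swab does not show that the water is still disturbed. Also follow individual taxa, as Sphaerotilus can remain below baseline two weeks into washout.

Keep swabbing to decide when follow-up ends, unless this matched comparison shows that water tracks the skin.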